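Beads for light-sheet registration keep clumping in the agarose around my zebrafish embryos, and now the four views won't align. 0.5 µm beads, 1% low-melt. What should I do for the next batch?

Most likely the beads are already clumped when they reach the agarose. Vortex the stock, dilute an aliquot 1:100 in pure water, since salts encourage aggregation, and bath sonicate for 5 to 10 minutes. Add this to fully melted agarose at about 45 °C and vortex for a minute. Cool to 37 °C, add tricaine, and mix again before mounting. Start near a final 1:10,000 for a stock with 1 to 2% solids, adjusting to get a few hundred separate beads per view.

Before using embryos, check a drop of the sonicated dilution and a blank capillary. Clumps in the drop suggest a bad stock, so replace it, especially if it has frozen. Clumps only in the gel point to poor mixing, too many beads or salt, so halve the concentration and use fresh agarose in E3 or water.

Try registering four views of that blank too. If single beads still won't align, check the rotation axis, angles and voxel size, then look for gel movement. Letting it settle for 15 minutes in the chamber and extruding as little as possible both help.

You may still rescue the current data in BigStitcher by prealigning with the known angles and excluding the brightest detections, or by registering on nuclei if they are labelled.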